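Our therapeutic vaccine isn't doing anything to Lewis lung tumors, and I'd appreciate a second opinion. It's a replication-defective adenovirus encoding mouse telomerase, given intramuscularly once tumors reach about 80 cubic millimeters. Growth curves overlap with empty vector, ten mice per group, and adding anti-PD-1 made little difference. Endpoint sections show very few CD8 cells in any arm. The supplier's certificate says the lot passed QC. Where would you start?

I would start by finding out whether the vaccine primes any telomerase-specific T cells. Sparse CD8s fit either failed priming or exclusion from the tumor, and supplier QC often covers titer and sterility without testing antigen expression.

Give five tumor-free mice the vaccine and five the empty vector, typically at 10^9 to 10^10 particles. At day 12 to 14, run an interferon gamma ELISPOT with overlapping mouse TERT peptides and adenoviral peptides. Meanwhile, transduce permissive cells and check expression by transgene-specific RT-qPCR and, if tagged, a Western blot, since TERT antibodies are often unreliable.

The results separate three possibilities:

- A response to adenovirus alone, with expression confirmed, points to tolerance and vector immunodominance. This is my best bet. Prime with DNA or long peptides plus poly(I:C), then boost with the adenovirus, since repeat doses of the same vector are blunted by neutralizing antibodies. Some self antigen responses take weeks to appear. That may not apply to adenovirus or tumor-free mice, but extra mice in both groups read around day 30 would help distinguish slow priming from none.
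- A response to both points to timing or the tumor, which is probably a problem regardless. Lewis lung at 80 cubic millimeters can approach endpoint in the two weeks or more the response takes to peak. Vaccinate on day 1 to 3 after implantation, and include a group vaccinated two weeks before challenge.
- No response to either, with working assay controls, points to the lot or delivery. Check infectious titer, freeze-thaw history and whether the dose was calculated in particles or infectious units. If the virus infects but doesn't express TERT, sequence the insert.

If you get good T cells but no protection even prophylactically, check your line for TERT and for MHC I with and without interferon gamma, then test whether vaccine-induced CD8s recognize it directly.

Lewis lung is myeloid-rich and usually resistant to anti-PD-1, so that result says little about your vaccine. If it works early but fails against established tumors, try adding local radiation or move to a more permissive model such as MC38. I would hold off on another large efficacy study until the ELISPOT is positive.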